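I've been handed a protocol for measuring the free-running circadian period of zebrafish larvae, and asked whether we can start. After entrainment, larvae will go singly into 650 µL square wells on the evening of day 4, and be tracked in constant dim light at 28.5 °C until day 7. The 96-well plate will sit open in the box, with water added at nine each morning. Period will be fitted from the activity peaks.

What catches my eye is a loss that runs continuously and a correction that comes on a schedule. An exposed solution gets more concentrated as it dries, then drops back when someone adds water. The average may look fine while the conditions cycle.

In this case the salts would cycle every 24 hours, with a disturbance at each refill, in an experiment meant to have no daily cues. I don't know that this would reset the clock, but activity provoked at nine could pull my fit toward 24 hours. Behavior also reportedly fades sooner in refilled plates than in sealed ones, probably from the changing salinity, although that's untested. I can't spare the last peak when I have so few.

So I'll change the protocol to use a sealed plate. My instinct says they'll run out of oxygen, but experience at this age and well size shows no evident harm. I'll fill to the rim, dry the rims, and press clear qPCR adhesive film around all the wells, then check movement thresholds through it under our dim light. After that the box stays shut until day 7. Some wells will trap bubbles that can upset tracking, so a pilot plate will tell me how many extra larvae to load. I'll note those wells at the start, look again for bubbles and leaks at the end, and drop them all before fitting.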